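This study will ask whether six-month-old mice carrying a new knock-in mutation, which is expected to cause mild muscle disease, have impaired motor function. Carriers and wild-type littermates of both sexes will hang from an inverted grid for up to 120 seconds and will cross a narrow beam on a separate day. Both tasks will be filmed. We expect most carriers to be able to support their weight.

Latency will not be the sole grid outcome. Sixteen-week-old woozy mice, which have ataxia and muscle disease, hang about as long as heterozygous controls despite pausing more. The controls release their hindlimbs roughly twenty times as often, so treating releases as errors reverses the ranking. Because our model and age differ, we will check whether this pattern applies.

An observer blind to genotype will record latency, cutoff attainment, immobility episodes and duration, and hindlimb releases, defined as hindpaws leaving while forepaws hold. Missed grasps and grip loss leading straight to a fall will be tallied separately. The minimum pause will be fixed from coded pilot videos, starting at 1 s. If hang times differ, counts and immobile time will be divided by hanging time.

Within each genotype, we will calculate Spearman correlations with beam missteps. A negative trend for releases and a positive trend for immobility will support reading releases as better function and immobility as worse; opposite trends will count against it. Should carriers prove markedly weak, dangling may indicate impairment, and we will favor latency. Otherwise, we will report all three measures separately and will not infer normal function from similar latencies.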